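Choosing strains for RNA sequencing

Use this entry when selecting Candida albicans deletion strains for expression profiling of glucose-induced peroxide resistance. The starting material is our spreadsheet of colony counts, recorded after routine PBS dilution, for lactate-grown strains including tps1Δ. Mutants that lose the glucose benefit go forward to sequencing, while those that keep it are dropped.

These counts come from cells that survived both peroxide and dilution. PBS can kill tps1Δ cells, apparently osmotically, so validate before shortlisting.

1. Hold each strain in PBS, medium and 1 M sorbitol for 20 minutes, then plate. Dividing by the medium count reveals handling losses.
2. Include every treatment, because normalization cancels only losses shared equally by stressed and unstressed cells. Unequal losses can imitate protection.
3. Repeat affected assays, controls included, in sorbitol if it recovers cells well. No general correction exists, and uncorrected counts could eliminate the strain you need.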